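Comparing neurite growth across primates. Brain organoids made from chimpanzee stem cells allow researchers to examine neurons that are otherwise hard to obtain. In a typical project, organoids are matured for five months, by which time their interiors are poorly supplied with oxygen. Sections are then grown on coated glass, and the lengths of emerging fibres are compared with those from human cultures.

Sectioning and plating belong on the same day, separated by just 1–3 hours in the incubator. Although cutting weeks earlier would relieve the oxygen shortage, sections stored afloat for even several days may no longer adhere. Central necrosis is the cheaper loss, because dead tissue usually separates from a living outer band that settles and extends fibres. Keep the organoids whole, prepare the glass beforehand, and select sections by the health of their edges. The evidence is slender, so in a new species, compare fresh and stored sections from one batch before permitting storage.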